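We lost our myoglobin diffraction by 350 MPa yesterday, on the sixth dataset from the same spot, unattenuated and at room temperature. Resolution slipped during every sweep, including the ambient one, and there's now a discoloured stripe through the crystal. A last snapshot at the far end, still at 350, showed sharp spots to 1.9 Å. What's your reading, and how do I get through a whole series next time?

This is radiation damage. Decay began at ambient pressure, the stripe marks the beam path, and the 1.9 Å spots from fresh material show that the crystal tolerates 350 MPa.

1. Set a dose budget. Estimate it with RADDOSE-3D, allowing for the upstream diamond, and aim initially for no more than about 100 to 200 kGy per spot. Yesterday's ambient frames will show how soon decay starts.
2. Attenuate about tenfold as a first trial, then adjust to the lowest exposure that gives the resolution you need.
3. Use a fresh spot at each pressure, at least two beam widths from the last, allowing for the volume swept during rotation. Choose a long crystal or load two or three.
4. Collect only the rotation range needed, and use single snapshots at intermediate pressures.
5. Process as you go, moving on when overall intensity falls by about 20 to 30 percent or the relative B factor climbs markedly.
6. Finish with a fresh spot after decompression to check reversibility.

If you run out of crystal, merge short wedges from several at each pressure, or split the series between loadings with one pressure in common.

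The haem iron can be photoreduced well before diffraction fades, so compare pressures at matched doses and treat yesterday's apparent changes around the haem cautiously.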